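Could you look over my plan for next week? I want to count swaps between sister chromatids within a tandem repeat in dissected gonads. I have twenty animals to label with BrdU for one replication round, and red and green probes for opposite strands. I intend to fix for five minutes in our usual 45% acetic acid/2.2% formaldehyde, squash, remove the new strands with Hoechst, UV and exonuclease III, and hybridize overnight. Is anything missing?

Change the fixative to 13% acetic acid/4% formaldehyde, still for 4–5 minutes. One milliliter takes 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. Even brief exposure to 45% acid can make probes bind regardless of BrdU, probably by creating breaks that let the exonuclease digest either strand. You could then count false swaps or miss real ones.

This recipe rests on experience with fly testes, so take unlabeled animals through everything too. If their slides show signal, lower the acid further until they are blank and the spreads remain readable.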